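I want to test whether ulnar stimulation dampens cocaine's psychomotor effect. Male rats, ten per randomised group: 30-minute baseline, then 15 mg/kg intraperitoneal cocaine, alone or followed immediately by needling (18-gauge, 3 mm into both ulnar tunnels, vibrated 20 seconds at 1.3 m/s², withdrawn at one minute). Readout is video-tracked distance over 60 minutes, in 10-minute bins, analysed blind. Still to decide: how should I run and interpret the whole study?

Your readout depends on rats walking normally on the wrists you have just needled, so needle size matters. An 18-gauge needle is about 1.27 mm wide, larger than the ulnar nerve, and 3 mm takes it through much of a rat's wrist. Bilateral insertion with vibration is likely to cause pain, bleeding and nerve or tendon damage lasting well beyond the hour. That could reduce distance as much as the effect you are seeking, and neither the earlier baseline nor blind tracking would reveal it. Check whether the intended specification was 0.18 mm.

Only the needled rats also receive a minute of restraint. That probably matters less than injury, but it could shift the early bins and is easy to match.

As written, I would expect less movement after needling, but you could not attribute it to a dampened cocaine response. Switch to fine acupuncture needles, roughly 0.1 to 0.2 mm, and habituate the rats to handling. First confirm normal gait, grip and rotarod performance after stimulation without cocaine. Then cross cocaine or saline with stimulation or matched restraint, adding cocaine groups with unvibrated needles and with stimulation away from the nerve. Keep the motor tests, because habituated saline rats may move too little to reveal impairment. Use total 60-minute distance as the primary outcome and the bins for time course, and score stereotypy, which can also reduce distance. Conclude that ulnar stimulation dampens the response only if it reduces cocaine-induced activity relative to these controls, with motor function intact and no increase in stereotypy.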